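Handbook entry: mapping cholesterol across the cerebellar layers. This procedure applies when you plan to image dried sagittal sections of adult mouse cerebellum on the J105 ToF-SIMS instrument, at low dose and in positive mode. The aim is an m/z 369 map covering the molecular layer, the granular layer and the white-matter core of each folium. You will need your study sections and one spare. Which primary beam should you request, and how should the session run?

1. Request water clusters. They show cholesterol clearly in the grey layers as well as the white core. Ar/CO2 at 70 keV is tempting because it fragments cholesterol less than 40 keV C60, but it gives fewer counts and leaves cerebellar grey matter nearly empty. C60 can miss grey matter too, and its results vary between laboratories.

2. Set 70 keV, about 20,000 molecules per CO2-doped water cluster, and about 1e12 ions/cm². These conditions work in either polarity.

3. On the spare section, image adjacent fresh areas of cortex with water and with your usual beam. Use positive mode and equal doses so that the yields are comparable.

4. Compare the difference in m/z 369 yield with the scatter between areas. If water leads by well beyond that scatter, your usual beam under-detects grey-matter cholesterol.

5. If only C60 and Ar/CO2 are running, take C60 for its stronger signal, and never report a dark layer as cholesterol-free.

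6. Otherwise, acquire the study sections with water, which also follows the white-to-grey concentration ratio most closely.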